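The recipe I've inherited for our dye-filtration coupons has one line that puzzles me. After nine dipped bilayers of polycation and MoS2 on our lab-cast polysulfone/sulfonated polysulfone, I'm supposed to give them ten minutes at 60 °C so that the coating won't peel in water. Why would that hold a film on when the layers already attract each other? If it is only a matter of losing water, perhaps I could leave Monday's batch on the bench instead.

The reason is unsettled, although the effect is clear. Never-dried coatings on this support can partly lift off in water despite the electrostatic attraction, and brief drying at 60 °C largely prevents visible peeling.

I have two candidate explanations. Losing water may bring the film into closer contact with the support, or heat may rearrange the polymer and anchor it. The oven covers both. Bench drying is untested and would fail if heat is what matters, so I won't substitute it.

I also shouldn't assume that a denser film is the whole answer. With free poly(diallyldimethylammonium chloride), or PDDA, the MoS2 restacks and the film densifies. With PDDA-functionalized reduced graphene oxide (PrGO), density barely changes, yet drying helps that film stay on too.

I should expect to give up about 40% of the undried permeability with PDDA and about 20% with PrGO, which also swells less. On Monday I'll build with PrGO, dry the finished coupons at 60 °C for 10 minutes without fully dehydrating the support, and only then immerse them.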